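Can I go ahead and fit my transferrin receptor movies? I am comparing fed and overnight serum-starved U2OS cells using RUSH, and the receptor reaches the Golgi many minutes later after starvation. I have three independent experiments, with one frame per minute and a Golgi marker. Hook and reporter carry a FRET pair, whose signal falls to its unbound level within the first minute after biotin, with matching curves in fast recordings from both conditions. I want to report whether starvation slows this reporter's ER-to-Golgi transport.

Yes, the standard analysis is appropriate.

RUSH can mislead when a treatment slows biotin uptake or unhooking, because that waiting time gets counted as transport. Extra RUSH cargoes would share the error, so a general export claim calls for a different release system and an endogenous cargo. Your FRET recordings, however, show that release is equally fast and complete in both conditions, and your question concerns one reporter. RUSH is enough for that.

1. Outline the Golgi in every frame using the marker channel. Include any scattered fragments, so that a change in shape does not look like missing cargo.

2. Subtract background, correct for bleaching if necessary, and measure reporter intensity G inside the outline. Use the same settings for fed and starved cells.

3. Take Gbaseline from the frames before biotin and Gmax from the peak. Calculate F = (G − Gbaseline)/(Gmax − Gbaseline), keeping the frames up to that peak. Later frames are dominated by departure from the Golgi.

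4. Fit each cell to F = 1 − exp(−kt), with t measured from biotin addition, and calculate the half-time as ln(2)/k.

5. Inspect the residuals. If they reveal an initial flat stretch, allow a lag in both conditions and report it too. The time to half-maximum is then the lag plus ln(2)/k.

6. Summarise the cells within each experiment, aiming for about 20 per condition. Calculate a starved-to-fed ratio for each of your three experiments, then obtain the mean and confidence interval on the log scale and convert back. Cells from one dish are not independent repeats.

If the interval for the half-time ratio lies above one, you can write that overnight serum starvation slows ER-to-Golgi transport of the transferrin receptor reporter in these cells. Show the FRET curves beside the arrival curves so that readers can see why the delay belongs to transport.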